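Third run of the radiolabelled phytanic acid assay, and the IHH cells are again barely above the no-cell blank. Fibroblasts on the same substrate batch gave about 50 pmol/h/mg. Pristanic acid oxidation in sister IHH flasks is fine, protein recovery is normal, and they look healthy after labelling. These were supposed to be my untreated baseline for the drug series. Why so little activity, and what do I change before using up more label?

Most likely it is because the IHH line lacks PEX7, the receptor that imports PTS2 proteins into peroxisomes. Phytanoyl-CoA hydroxylase (PHYH) is one of these, so alpha-oxidation fails, while pristanic acid oxidation uses PTS1 enzymes and carries on. The fibroblasts vouch for the substrate. I wouldn't run it a fourth time unchanged.

Confirm the defect in your stock first, since that costs no label. Blot for peroxisomal thiolase, another PTS2 protein, and PEX7 beside your fibroblasts. Expect only the larger thiolase precursor and no PEX7. Staining should show diffuse thiolase but punctate catalase.

If import is normal in your stock, these are the other possibilities:

- The cells express too little enzyme. Compare PHYH and HACL1 with your fibroblasts by qPCR, and blot for PHYH. If it is low, try 24 to 48 hours with 10 to 20 µM unlabelled phytanic acid, which induces activity in some cells, and wash out before labelling. Rescue by PHYH transfection would confirm the cause.
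- You are missing the product. With 1-14C substrate, the label leaves as formyl-CoA and becomes formate, and its conversion to CO2 varies between cells. If you only trap CO2, include the formate oxidation step. If you already count both, cross this off.
- The medium is limiting the reaction. PHYH needs ferrous iron and 2-oxoglutarate, while extra serum or albumin reduces substrate uptake. Match the fibroblast labelling medium, and count any saved cell lysates to check that label got in.

Then do one small run with duplicates of HepG2, fibroblasts and blanks, counting CO2 and formate separately. Include IHH and pretreated IHH only if their import is normal, using two to three times more cells in the same labelling volume if you can. For a drug baseline, I'd want counts at least three to five times the blank and proportional to protein.

If the defect is confirmed or IHH stay at background, move the series to HepG2, provided they perform in that run, or to your fibroblasts. You cannot measure inhibition or a reliable fold change from this baseline, and inducing PHYH won't help if it can't be imported. If you must use IHH, PEX7 transfection restores import, but verify that alpha-oxidation recovers too.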